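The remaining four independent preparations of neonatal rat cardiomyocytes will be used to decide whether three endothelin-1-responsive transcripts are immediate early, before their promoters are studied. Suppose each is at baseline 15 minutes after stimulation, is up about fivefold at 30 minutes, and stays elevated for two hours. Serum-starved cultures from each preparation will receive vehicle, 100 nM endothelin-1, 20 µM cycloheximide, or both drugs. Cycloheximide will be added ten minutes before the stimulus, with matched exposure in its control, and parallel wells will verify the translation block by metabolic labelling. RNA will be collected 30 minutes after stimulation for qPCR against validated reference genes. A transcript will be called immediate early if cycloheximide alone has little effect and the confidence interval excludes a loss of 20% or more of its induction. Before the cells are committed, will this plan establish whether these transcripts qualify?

An immediate early transcript is one whose induction needs no new protein synthesis, so the test depends on translation being blocked when the stimulus arrives. Cycloheximide acts within minutes, and metabolic labelling will verify the block in these cultures. The collection time also suits the kinetics. At 15 minutes there would be nothing to inhibit, while later sampling would allow secondary responses and toxicity to accumulate. At 30 minutes there is a fivefold rise after only 40 minutes of drug exposure.

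Because qPCR measures accumulated RNA, cycloheximide could make a lost response look preserved by raising the transcript through another route. It can stabilize short-lived messages and activate stress kinases. However, either effect, if large enough to replace a fivefold induction, should generally appear with cycloheximide alone, and the rule requires little effect in that matched control. The drug might also amplify the response to endothelin-1, but a response amplified during a translation block is still occurring without new protein. Validated reference genes make a shift in normalization an unlikely source of the signal.

Could endothelin-1 itself be stabilizing the RNA, leaving the promoters irrelevant? To produce a fivefold rise between 15 and 30 minutes at constant transcription, it would have to halt decay of a message with a half-life under about three minutes. That would be exceptionally short, so increased transcription is much more plausible for all three.

Precision is the real limit. A 20% loss corresponds to about a third of a PCR cycle, and four preparations may give an interval too wide to exclude it. Having every treatment within each preparation removes much of the variation between cultures. More importantly, noise under this rule tends to withhold a classification, and is unlikely to award a false one.

The plan should go ahead as written. A transcript that meets both criteria can be called immediate early with good confidence and taken into promoter work. One that misses because its interval is wide, or because cycloheximide alone raises it, should be reported as unresolved.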